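A few seconds to a minute in near-boiling water kills a nematode and, for unknown reasons, removes most of its gut's natural glow. Yet fluorescent proteins anchored in its membranes generally stay bright. What a detector needs can outlast the specimen that carried it.

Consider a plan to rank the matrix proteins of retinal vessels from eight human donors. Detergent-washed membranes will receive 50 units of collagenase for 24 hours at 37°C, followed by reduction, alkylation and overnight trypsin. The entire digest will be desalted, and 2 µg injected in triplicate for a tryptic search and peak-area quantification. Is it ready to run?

One step attacks a target of the measurement, which invites the often mistaken assumption that its signal must vanish. Collagenase corresponds to the hot water, and collagen IV's resistant NC1 domains probably correspond to the anchored reporters. Those domains are released into solution, however, so the liquid must be kept. Dropping collagenase to protect the collagen would only leave membranes undissolved.

The plan is ready. Collagen IV should rank among the leading components, at roughly 13–21% of matrix peak area, although this need not equal its share by mass. Confirm by centrifugation and microscopy that nothing insoluble remains, omit cellular proteins from the total, and check that α1 gives about twice the area of α2.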